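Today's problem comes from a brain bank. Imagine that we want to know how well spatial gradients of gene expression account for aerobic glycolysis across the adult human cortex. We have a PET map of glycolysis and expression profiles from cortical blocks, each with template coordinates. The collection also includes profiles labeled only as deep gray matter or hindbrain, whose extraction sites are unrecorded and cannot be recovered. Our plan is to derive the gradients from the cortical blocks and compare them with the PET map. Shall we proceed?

You may remember that dropping noncortical tissue can be costly. In the adult human Allen atlas, partial least squares gradients explain cortical glycolysis, myelination and the first principal component of expression better when the whole brain stays in the fit. With those data, we keep every structure and narrow to cortex only when projecting the scores.

But think about what each sample has to supply. Partial least squares here finds combinations of genes that covary with position, so every row needs both an expression profile and three coordinates. The noncortical Allen samples have both. Our deep gray and hindbrain profiles have no position, and we cannot get one. They give the model no response to fit.

So our plan is sound. We take the located cortical blocks and fit three components, with expression predicting the three coordinates. We compute each block's expression scores, interpolate them onto the surface, and average scores and glycolysis within the same parcels. Then we regress glycolysis on all three gradients together. Go ahead with the cortical blocks.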